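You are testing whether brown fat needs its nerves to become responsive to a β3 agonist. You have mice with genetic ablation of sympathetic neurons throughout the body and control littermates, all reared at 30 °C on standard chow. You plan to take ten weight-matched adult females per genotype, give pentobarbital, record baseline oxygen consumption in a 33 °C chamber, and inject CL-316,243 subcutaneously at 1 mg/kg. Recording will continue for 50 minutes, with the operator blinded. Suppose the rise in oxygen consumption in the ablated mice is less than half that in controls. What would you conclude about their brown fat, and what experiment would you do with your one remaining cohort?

The measurement is oxygen consumption by a whole mouse, and the lesion is also body-wide, while the claim concerns one tissue and its own nerves. Several routine objections are already answered. Littermates, matched weights, a single sex and blinding make bias or body size unlikely explanations for a twofold difference. Rearing at 30 °C minimizes unequal cold stress, and anesthesia in a warm chamber removes activity and limits cooling. The agonist acts directly on adipocytes at a generous dose, so the absence of norepinephrine release during the test is no explanation in itself.

White fat is a much stronger rival. It also carries β3 receptors, and the full response to CL-316,243 draws on the fatty acids it releases and the insulin secretion that follows. White fat and pancreatic islets have both lost their sympathetic supply in these mice. Competent brown fat could therefore respond weakly because it is short of fuel, and weight matching does not exclude this.

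Circulation is the other serious rival. A mouse without sympathetic nerves may be unable to sustain blood pressure or raise cardiac output under pentobarbital. That could slow subcutaneous absorption within the 50-minute window and restrict oxygen delivery to brown fat. Measuring interscapular temperature would inherit the same ambiguity.

The last cohort should therefore test the tissue independently of its supply lines. Denervating normal adults would address maintenance of responsiveness, whereas the question concerns acquiring it. Freshly isolated cells retain their developmental history while receiving identical drug, fuel and oxygen.

Conclude that ablation blunts the whole-body response, with a brown fat defect plausible but unproven. Use the remaining cohort for CL-316,243 dose-response respirometry on freshly isolated interscapular brown adipocytes from both genotypes, normalized to viable cell number. A deficit would confidently establish impaired brown adipocytes, though not that their local nerves were responsible. A normal response would show that these cells become responsive without sympathetic innervation.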